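A microscopist naturally assumes that less protein arriving at damaged mitochondria will mean fewer fluorescent spots. But some cells pile that protein into just a couple of blobs. Partly block its arrival and the blobs fade and shrink, while the count barely moves.

A fisheries analyst assumes that a sighting means the same thing at every distance. Yet observers may log nearby schools separately and distant ones together, prompting a correction for fish that were never missed. The mechanisms differ, but both people have trusted an object to be a fixed unit. Keep them in mind here.

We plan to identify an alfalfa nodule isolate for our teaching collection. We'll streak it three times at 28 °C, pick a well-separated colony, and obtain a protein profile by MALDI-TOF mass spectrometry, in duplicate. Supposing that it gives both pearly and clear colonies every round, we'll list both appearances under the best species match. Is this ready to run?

Our blob, our sighting, is the colony, and we haven't asked how many organisms went into it. Bacteria from soybean nodules can found colonies jointly, probably because they cling together. Should these do likewise, the spectrum could name the dominant partner and hide the other. The microscopist and the analyst can switch to totals, but a total won't give us identities.

So the plan needs another step, because two forms that keep returning may be two organisms, however often you streak. Put a colony into buffer with sodium deoxycholate and vortex for five full minutes at maximum speed. Try a range of low concentrations, including none, and use a detergent level that both forms survive. Give the dilution plates at least a week, then see whether each form breeds true and compare DNA fingerprints. Identify each stable line separately. Until then, write "two colony types, purity unresolved".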